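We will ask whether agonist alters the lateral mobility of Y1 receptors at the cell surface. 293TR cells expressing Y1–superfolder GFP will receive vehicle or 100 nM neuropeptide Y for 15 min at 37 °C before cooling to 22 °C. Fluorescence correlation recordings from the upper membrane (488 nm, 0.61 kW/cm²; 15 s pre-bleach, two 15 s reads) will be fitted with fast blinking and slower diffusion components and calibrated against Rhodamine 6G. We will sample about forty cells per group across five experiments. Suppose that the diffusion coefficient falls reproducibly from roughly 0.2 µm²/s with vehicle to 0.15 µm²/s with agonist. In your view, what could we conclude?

If this result proved misleading despite a good calibration, I would look first at the fluorophore, because Rhodamine 6G defines your detection volume but says nothing about how superfolder GFP behaves in it. Assuming a beam radius of roughly 0.2 µm, your dwell times are about 50 and 67 ms. GFP blinking typically takes a millisecond or less and has its own fitted term, so it should separate well. Bleaching during transit could shorten dwell times and inflate both coefficients. However, both groups share the tag and illumination, and bleaching truncates slower transits more, so it would tend to shrink your difference. A short laser-power series would check the absolute values.

The other unseen step is which receptors you sample. NPY will internalise much of the Y1, and vesicles just beneath the membrane can enter the detection volume. To explain the shift, they would have to contribute consistently across cells. Much internalised receptor moves towards the perinuclear region, cooling slows further traffic, the pre-bleach suppresses stationary structures, and bright passing vesicles usually leave recognisable spikes. Some contribution is possible, but I would not expect it to dominate well-focused, spike-free recordings.

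You could reasonably conclude that NPY pretreatment lowers the apparent lateral mobility of the mobile Y1 receptors remaining at the upper membrane by about 25%, measured at 22 °C. That is compatible with clustering or engagement of arrestin and coated pits, but it does not identify the mechanism, demonstrate dimerisation, or describe receptors that are immobile or already internalised.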